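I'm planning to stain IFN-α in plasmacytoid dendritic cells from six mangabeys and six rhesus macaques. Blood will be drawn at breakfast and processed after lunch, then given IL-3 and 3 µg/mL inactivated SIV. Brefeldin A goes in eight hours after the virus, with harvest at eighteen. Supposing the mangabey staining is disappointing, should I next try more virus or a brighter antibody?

Your schedule leaves a long interval unrecorded, and any event shorter than such a gap can begin and end inside it. Microscopists meet this with PP7, a protein that grips its RNA target for only seconds in living cells, for reasons unknown. Widely spaced frames miss most visits, and a working reporter looks dead. The mechanism is unrelated, but the sampling problem carries over.

Your recording starts when brefeldin A stops secretion. Cells that have already released their IFN-α and shut down will score negative, however bright the antibody, and you could mistake a short response for a missing one.

So change the timing first. Inactivated SIV induces IFN-α strongly by two hours in both species, but mangabeys fade sooner. Add 10 µg/mL brefeldin A at two hours and keep the eighteen-hour harvest. Also isolate and stimulate the cells straight after the draw, because a few hours' delay may sharply reduce mangabey responses, although the evidence for that is thin. If staining stays weak, compare blocks at 2, 4 and 8 hours on one draw, with mRNA measured in unblocked wells. Strong early mRNA would argue against a failure to sense the virus.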